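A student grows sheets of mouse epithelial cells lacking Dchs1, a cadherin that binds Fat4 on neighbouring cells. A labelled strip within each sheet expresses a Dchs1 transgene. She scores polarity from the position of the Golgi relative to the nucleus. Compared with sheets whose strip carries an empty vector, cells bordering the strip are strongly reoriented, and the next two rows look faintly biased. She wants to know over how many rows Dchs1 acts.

**1. The usual approach would count to the last altered row and report three, which risks overestimating the range. Why?**

It credits every difference from the empty-vector sheets to Dchs1–Fat4 signalling. Distant cells may shift in the presence of a transgene even when those proteins cannot bind. Her two groups cannot distinguish such changes from propagation, so a response confined to one row could appear to span three.

**2. What should she add, and what should she calculate?**

Above all, she needs Fat4-null sheets with a strip expressing the same Dchs1 construct. She also needs Fat4-null sheets with an empty-vector strip, because the two knockouts may differ before any transgene is added. All four groups should share a parental line. These controls matter more than a wild-type positive control.

She should start with at least five independent cultures per group and let their variance determine how many more a faint effect requires. She assigns rows from cell outlines, watching for gaps in the strip and excluding cells between sources. Working blind, she scores each row in each culture as (toward − away)/(all cells, including sideways ones). She then calculates the following, with a confidence interval across cultures:

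Specific effect = (Dchs1-null with transgene − Dchs1-null with vector) − (Fat4-null with transgene − Fat4-null with vector).

**3. How does she turn those values into a defensible range?**

She takes the farthest row with a specific effect in the same direction as the border response, provided every intervening row responds. She confirms that border cells in Fat4-null sheets are not clearly reoriented, since otherwise the control may still be signalling. She also checks whether distant cells follow their inner neighbours. Changes that occur regardless of those neighbours argue against relay.

If only the first row passes, she reports one row without detectable propagation. Weak relay remains possible within her intervals, and the calculation assumes similar nonspecific effects in both knockouts. The range in fly larvae cannot settle the answer for mouse cells.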